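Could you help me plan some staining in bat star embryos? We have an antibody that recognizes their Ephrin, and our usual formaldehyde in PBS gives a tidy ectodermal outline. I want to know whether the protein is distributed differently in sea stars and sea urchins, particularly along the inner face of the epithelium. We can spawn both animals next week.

Build next week around fixation. In urchins, ordinary formaldehyde or methanol leaves that tidy outline while losing the basal cytonemes, slender projections holding most of the Ephrin. You could erase the very difference you seek.

Split each species' embryos between your usual fixative and 20 minutes in cytoskeleton-stabilizing PEM fixative, removing seawater first. Try 4% formaldehyde with 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. The evidence covers just one urchin species, so check projection survival with phalloidin. Compare Ephrin only under identical conditions that retain projections.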